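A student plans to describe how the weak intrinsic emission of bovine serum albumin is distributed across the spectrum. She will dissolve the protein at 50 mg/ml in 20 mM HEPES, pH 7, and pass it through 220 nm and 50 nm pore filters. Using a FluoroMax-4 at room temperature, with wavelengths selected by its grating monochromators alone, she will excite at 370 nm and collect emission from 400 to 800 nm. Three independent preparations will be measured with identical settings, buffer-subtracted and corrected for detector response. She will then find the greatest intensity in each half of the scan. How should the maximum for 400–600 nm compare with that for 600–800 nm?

Let's start with what an ordinary emission scan assumes. It works well for bright, dilute dyes, whose fluorescence overwhelms scattered light and whose solvent blank scatters much as the sample does. Here we have a very feeble emitter, and 50 mg/ml of a 66 kDa protein scatters far more than buffer. Filtering removes large particles, but the albumin molecules themselves still scatter.

Now we follow that scattered 370 nm light into the emission monochromator. A grating set to 740 nm also passes 370 nm in second order, and we have no filter to block it. Buffer subtraction removes only the solvent's small share. Detector correction treats the remainder as red light, where sensitivity is low, and so magnifies it. Could it be too small to matter? It need only beat the weak blue band, and elastic scatter from this solution should do that comfortably.

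We should therefore expect the 600–800 nm maximum to be the larger, probably by a wide margin, as a narrow, reproducible spike near 740 nm. The real emission should peak broadly around 430–470 nm. With a long-pass filter cutting on near 390–400 nm in the emission path, the spike should vanish and the 400–600 nm maximum should be larger.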